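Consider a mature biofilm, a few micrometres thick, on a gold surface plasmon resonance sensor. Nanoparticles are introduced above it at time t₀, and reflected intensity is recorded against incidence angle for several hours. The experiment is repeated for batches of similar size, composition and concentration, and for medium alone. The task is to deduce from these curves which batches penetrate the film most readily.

Within the plasmon's 300–400 nm reach, particles add material while loosening removes it. Schematically, the angle shift is Δθ ≈ aP − bL, with P representing particles, L loosening, and a and b positive. Loosening can dominate for around eight hours, hiding P.

Particles also scatter or absorb light, raising the dip's minimum reflectivity R. Therefore, fit R and rank batches by sustained growth in [R(t) − R(t₀)]sample − [R(t) − R(t₀)]control. This requires no waveguide feature, which can be faint or vanish.

Because restructuring also raises R and experimental support is limited, verify depth confocally.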